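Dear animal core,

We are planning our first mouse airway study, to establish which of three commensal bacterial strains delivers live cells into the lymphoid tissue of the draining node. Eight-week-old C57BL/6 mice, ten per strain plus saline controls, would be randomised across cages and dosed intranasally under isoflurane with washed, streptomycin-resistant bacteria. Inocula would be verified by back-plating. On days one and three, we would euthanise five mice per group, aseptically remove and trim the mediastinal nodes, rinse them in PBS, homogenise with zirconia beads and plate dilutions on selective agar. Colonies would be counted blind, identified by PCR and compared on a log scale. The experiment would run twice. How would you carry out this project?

The route from nostril to colony count has several steps that could favour one strain. Isoflurane suppresses airway reflexes and lets the inoculum reach the lungs, but that suits a study of mediastinal drainage and applies to every group. Streptomycin resistance can carry a fitness cost, although the resistant derivatives are the organisms actually being compared. Resident bacteria growing on selective agar should be exposed by the saline controls and PCR.

Bead homogenisation deserves more weight. Zirconia beads rupture bacteria as well as tissue, and thin-walled rods may suffer more than sturdy cocci. Released tissue contents and selective agar can then further reduce recovery of injured cells. Back-plating the inoculum bypasses these insults, so a difference in survival during processing could pass for a difference in delivery.

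Homogenisation also erases location. Lymph arrives in the subcapsular sinus, where bacteria can remain free or be held by lining macrophages without entering the lymphoid tissue beneath. Trimming and rinsing remove much of the attached fat and surface contamination, but leave the capsule and sinuses in the sample. A strain trapped at this filter could therefore yield as many colonies as one carried into the cortex by dendritic cells. Neither PCR identification nor a second run would separate those outcomes.

The study should proceed with two additions. First, spike small known numbers of each strain into uninfected nodes and process them fully, choosing bead settings that give comparable recovery. Second, reserve nodes from additional mice for sectioning, using strain-specific ribosomal RNA probes alongside sinus and lymphocyte markers. Because probe signal does not prove viability, the best-supported strain would be one with both recoverable colonies and intact bacteria beyond the sinuses. The bead risk is plausible but uncertain, whereas it is nearly certain that plating alone would establish only live bacteria somewhere in the node.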